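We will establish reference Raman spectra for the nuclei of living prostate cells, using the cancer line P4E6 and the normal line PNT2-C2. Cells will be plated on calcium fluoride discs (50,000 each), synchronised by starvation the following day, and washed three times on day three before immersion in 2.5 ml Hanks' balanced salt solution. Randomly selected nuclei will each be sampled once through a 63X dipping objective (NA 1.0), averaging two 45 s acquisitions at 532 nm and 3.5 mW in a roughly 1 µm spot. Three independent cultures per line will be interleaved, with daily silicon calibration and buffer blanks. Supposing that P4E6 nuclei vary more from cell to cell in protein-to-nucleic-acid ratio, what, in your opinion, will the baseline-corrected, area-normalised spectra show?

The exposure stands out first: 3.5 mW of green light for 90 s puts roughly 0.3 J through a micron-sized spot, which raises the question of injury. Water and unpigmented nuclei absorb very weakly at 532 nm, however, and the buffer carries heat away, so warming should be roughly a degree or less. Some photochemical stress is possible, but to change this comparison it would have to alter bulk protein or nucleic acid content during acquisition, and unevenly between lines. That is unlikely with a single short exposure under matched conditions, and later injury cannot affect a spectrum already recorded.

I expect broadly similar mean spectra, with nucleic acid bands near 785, 1095 and 1578 cm⁻¹, and protein contributions near 1003, 1450 and 1660 cm⁻¹. P4E6 should show a wider standard deviation at these bands and a broader distribution of ratios such as 1003/785. After area normalisation, protein and nucleic acid features will tend to vary in opposite directions, spreading P4E6 further along a principal component that contrasts them. The design is suitable for these reference spectra.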